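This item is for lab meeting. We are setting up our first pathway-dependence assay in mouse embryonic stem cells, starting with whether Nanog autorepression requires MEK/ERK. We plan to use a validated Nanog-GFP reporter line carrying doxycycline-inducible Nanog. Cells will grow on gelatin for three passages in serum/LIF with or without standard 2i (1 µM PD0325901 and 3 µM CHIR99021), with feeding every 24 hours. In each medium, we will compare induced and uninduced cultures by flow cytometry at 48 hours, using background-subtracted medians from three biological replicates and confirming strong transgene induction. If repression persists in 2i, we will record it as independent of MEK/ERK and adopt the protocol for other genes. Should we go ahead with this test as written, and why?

Our conclusion rests on repression persisting while MEK/ERK is off, so we should ask how it could persist and still mislead us.

Failed induction is covered, and comparing induced with uninduced cells within each medium handles the different baselines. Stable GFP could blunt the response, but 48 hours allows several divisions to dilute it. Higher endogenous Nanog in 2i might already saturate repression, so that extra Nanog does little. That would make a loss of repression ambiguous, as would the presence of CHIR99021, but saturation would not create persistence.

What we have not established is that ERK stays off. ERK normally restrains its own upstream activators, and inhibiting MEK releases that feedback. Over three passages, with 24 hours between feeds, increased upstream drive could restore some activity, and Nanog induction might shift it further. PD0325901 at 1 µM usually suppresses ERK strongly, so rebound is only a risk. However, neither a standard recipe nor good colony morphology demonstrates suppression in our cultures, and nothing we plan to measure would reveal a failure. We could then record a dependent process as independent and carry the error to other genes.

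We should go ahead with one addition, a blot for phospho-ERK and total ERK in induced and uninduced sister cultures during the induction window. We would sample shortly after feeding and just before the next feed, with serum/LIF as the reference. If suppression holds and fold repression is comparable between media, we can record that autorepression does not require MEK/ERK under these conditions. Weaker repression would leave a contribution open.

We can be fairly confident that the inhibitor will hold, and we should expect repression to persist, though with only moderate confidence.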